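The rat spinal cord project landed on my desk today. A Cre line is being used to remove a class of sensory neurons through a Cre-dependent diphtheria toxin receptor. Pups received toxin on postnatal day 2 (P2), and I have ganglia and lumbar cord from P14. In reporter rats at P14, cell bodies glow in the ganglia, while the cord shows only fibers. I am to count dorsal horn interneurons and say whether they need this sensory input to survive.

Normally I would take the unlabeled cord as proof that any missing interneurons died from losing input, but a P14 image cannot tell me what was vulnerable at P2. Fluorescence can disappear despite permanent recombination, and very little receptor is enough to kill.

So my first request is reporter tissue at P2, cord included. Any labeled cell bodies, however dim, go on my list of possible direct targets. Next I need staining for dying cells and microglia every day through P14. A wave of death could arrive nearly a week after injection and be cleared before collection. That timing rests on one mouse line, so I must measure it in rats.

I will count each lamina in fixed-width strips and calculate 100 × ablated count / count in toxin-treated Cre-negative littermates. Populations unlabeled at P2 will be my specificity controls.

If interneurons do show early label, I need to remove the sensory neurons without this driver, and separately remove only the labeled interneurons. I can blame lost input for a deficit that the first lesion reproduces and the second does not.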